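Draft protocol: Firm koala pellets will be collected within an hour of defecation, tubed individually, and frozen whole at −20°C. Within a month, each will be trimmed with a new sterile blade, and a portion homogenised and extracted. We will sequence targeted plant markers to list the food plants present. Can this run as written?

Comments: Carryover between samples would be the common worry, but separate tubes and new blades deal with it.

Freezing a pellet and cutting it later does resemble a poor way of genotyping koalas. That route loses most host SNPs, probably because it recovers a thin coating badly while including plant matter and inhibitors. For that job, one shakes the fresh pellet in lysis buffer and freezes and extracts only the wash.

The difficulty requires a target confined to the surface, however. Your markers are in leaf fragments, which run right through the pellet, so the solid is exactly what you need. Go ahead as drafted.

1. Freeze each pellet whole in its own tube.
2. Trim it with a new blade and homogenise a portion.
3. Extract the homogenate with your usual blanks.
4. Amplify and sequence the plant markers.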